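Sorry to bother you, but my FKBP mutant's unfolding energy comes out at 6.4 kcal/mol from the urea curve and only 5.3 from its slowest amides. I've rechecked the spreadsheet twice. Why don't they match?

Your arithmetic is probably fine. A gap of 1.1 kcal/mol is about sixfold in rate, and modest systematic errors in the two methods can add up to that. I would consider these causes, in order:

1. The urea extrapolation may be high. A 10% error in the m-value gives you about 0.6 kcal/mol, and short baselines easily cause that. Multiply your midpoint by a well-determined wild-type m-value and see whether the gap shrinks. If so, repeat with more baseline points and fresh urea, checking its concentration by refractive index.

2. The intrinsic rates or conditions may be mismatched. Check whether your rate calculator expects the meter reading or pD, which is the reading plus 0.4. Omitting a needed correction lowers the result by about 0.55 kcal/mol, half your gap. Also confirm the probe temperature, the sample's final pH, and that both experiments used the same salt and temperature.

3. Even your slowest amides may exchange through partial openings, making 5.3 a lower bound on global stability. A mutation can open such a route. Use the three largest residue opening energies, which needn't belong to the three slowest rates, and compare the same residues in wild type if you can.

The familiar corrections for proline isomerization, stabilization by D2O and EX1 behavior are unlikely to help, because those effects generally make the exchange value too high.

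If the first two checks don't settle it, measure exchange at about 0, 0.5, 1, 1.5 and 2 M urea, and repeat the denaturation curve in the same D2O buffer. Opening energies that start flat and then bend downward indicate local exchange, so trust the urea value. If they fall steeply from the start, with a slope near the global m-value, exchange is reporting global unfolding and the extrapolation is the suspect.

Meanwhile, it is fine to report both numbers with their conditions. For the mutation's effect, compare mutant and wild type within one method, where much of the systematic error cancels.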